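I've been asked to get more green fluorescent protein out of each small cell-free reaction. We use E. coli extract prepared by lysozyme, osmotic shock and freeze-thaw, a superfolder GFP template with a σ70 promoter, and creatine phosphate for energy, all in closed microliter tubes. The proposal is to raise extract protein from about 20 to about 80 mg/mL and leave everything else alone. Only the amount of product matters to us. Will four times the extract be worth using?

In batch reactions like these, the nucleoside triphosphate (NTP) level that gives the most protein rises with extract concentration. Leaving everything else alone therefore moves the reaction away from its optimum. I should expect the proposed mix to make about a fifth of what the dilute one makes, despite using four times the material.

A fair trial of dense extract needs more NTPs. This is how I would do it.

1. I would set both extract concentrations by final protein content, leaving RNA out of the figure.
2. I would take 1× NTP as 1.0 mM each of ATP and GTP with 0.67 mM each of CTP and UTP. A workable background is 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate.
3. I would run the dense reaction at 1× and 2×. Doubling roughly triples its yield, and 3× gives nothing beyond that.
4. I would keep the dilute benchmark at 1×. Extra NTPs inhibit it, so a shared 2× mix would flatter the dense reaction.
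5. I would add a dense 1× tube with less magnesium, to find out whether that helps on its own.
6. I would run unboiled samples on SDS-PAGE and read the fluorescent bands against purified GFP, so that the extract's strong autofluorescence isn't counted as product.

Even so, tripling a fifth does not put me ahead. Tuned dense batch reactions do little or no better than dilute ones. More extract does give more protein in a glucose-powered reaction dialyzed against a large feed, but that means a different setup with its own NTP titration.

Since we only want product from closed tubes, I'll recommend staying at 20 mg/mL with standard NTPs and making more reactions. I'll reserve 2× NTP for any later job that actually requires dense extract.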